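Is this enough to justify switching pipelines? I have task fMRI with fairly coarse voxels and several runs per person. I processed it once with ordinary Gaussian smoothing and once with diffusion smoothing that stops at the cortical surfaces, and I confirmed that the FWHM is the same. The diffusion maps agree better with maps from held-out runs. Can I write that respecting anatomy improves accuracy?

Best answer: Not yet. Cutting connections leaves fewer voxels to average, even at a verified FWHM, especially when voxels approach cortical thickness. Diffusion could be winning by smoothing less.

Pass many unit-variance white noise volumes through both pipelines on each person's grid. In each gray matter voxel, N = 1/output variance is the effective number averaged. Narrow the Gaussian until the median N values match, then rescore, adding unsmoothed data. An advantage that survives supports your claim. If neither smoother beats the unsmoothed maps, write that diffusion degraded agreement less.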